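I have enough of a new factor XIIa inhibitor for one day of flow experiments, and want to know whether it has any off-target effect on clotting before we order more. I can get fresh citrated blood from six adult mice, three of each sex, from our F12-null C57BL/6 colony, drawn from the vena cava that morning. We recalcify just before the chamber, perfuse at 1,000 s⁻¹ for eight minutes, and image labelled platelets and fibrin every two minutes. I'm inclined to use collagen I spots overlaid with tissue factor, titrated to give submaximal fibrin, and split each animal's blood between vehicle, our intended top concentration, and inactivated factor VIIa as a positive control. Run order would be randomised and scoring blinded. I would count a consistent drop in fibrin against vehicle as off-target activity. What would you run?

Using F12-null blood makes the logic clean, because the intended target is absent and a reproducible change must come from something else. It also removes factor XII activation by the needle, tubing and collagen as a source of noise. Splitting each animal's blood and randomising the order deals with differences between mice and ageing samples. Plasma proteins may bind some compound, but they would do so in your intended use too.

My concern is what a negative result would cover. With no factor XIIa to bind, your compound's plausible alternatives are related proteases, including thrombin, factor Xa and factor XIa. Submaximal tissue factor should expose inhibition of the first two. Factor XIa, however, arises here mainly through thrombin feedback, which contributes appreciably only when tissue factor is low. Your spots could give submaximal fibrin and respond well to inactivated factor VIIa while barely depending on factor XI within eight minutes. I cannot tell whether yours do, but that would let a relevant cross-reaction pass unnoticed. Plasma kallikrein inhibition will probably be invisible regardless.

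The blood itself also has to stretch. A mouse gives you somewhat under a millilitre, and at this shear a channel 50 µm deep uses about 200 µL per run if it is 1 mm wide, but 600 µL if it is 3 mm wide, before tubing losses.

I would run your design in channels no larger than about 0.5 mm by 50 µm, and add a fourth arm with a direct factor XIa blocker that works in mouse blood, which costs none of your compound. Count a consistent paired drop in fibrin as off-target activity, as you planned. If both controls lower fibrin and your inhibitor does not, order more. If only inactivated factor VIIa lowers it, the result is reassuring for the tissue factor pathway but leaves factor XIa untested.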